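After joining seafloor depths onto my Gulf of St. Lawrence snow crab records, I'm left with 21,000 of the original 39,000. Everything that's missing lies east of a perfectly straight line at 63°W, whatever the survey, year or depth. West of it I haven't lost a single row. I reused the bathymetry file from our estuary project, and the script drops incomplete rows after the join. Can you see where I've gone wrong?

Your estuary bathymetry almost certainly stops at 63°W. Records further east get no depth from the join, and the script then drops them as incomplete. Print the file's extent or plot it under all 39,000 positions to confirm. If it does cover the east, look for a leftover crop in the script or empty cells there.

Download a GEBCO grid covering all your records with a margin (roughly 70 to 56°W and 45 to 52°N for the whole Gulf). Redo the join for every record so the depths share one source, and check the sign, since GEBCO gives depths as negative elevations.

Have the script flag and count missing depths instead of dropping them, and rerun anything based on the 21,000.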